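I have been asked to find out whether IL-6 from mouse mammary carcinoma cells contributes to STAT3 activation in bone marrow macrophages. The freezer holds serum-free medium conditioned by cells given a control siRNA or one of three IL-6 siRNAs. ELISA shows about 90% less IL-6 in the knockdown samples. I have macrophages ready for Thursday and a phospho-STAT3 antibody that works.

Before I compare anything, I need to know how strong this medium is. If it contains far more IL-6 than the macrophages need, the remaining tenth could still drive STAT3 almost fully, and other cytokines could cover the gap. I would get matching bands and wrongly dismiss IL-6.

Thursday therefore goes to a titration. I will apply control medium neat and at 1:5, 1:20, 1:50 and 1:100, going further if the signal holds, and lyse at one early time point. I want the dilution where phospho-STAT3 has just left its plateau but stands well above baseline. I cannot borrow that number from another cell pairing, and if neat medium is already submaximal, I will use it neat.

Then I will fix the dilution and run independent replicates, with all four media diluted identically in serum-free medium. Restoring IL-6 to its level in the diluted control should rescue any loss.

My report will give the dilution and the neat result, since a contribution at one dose does not establish necessity at full strength.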